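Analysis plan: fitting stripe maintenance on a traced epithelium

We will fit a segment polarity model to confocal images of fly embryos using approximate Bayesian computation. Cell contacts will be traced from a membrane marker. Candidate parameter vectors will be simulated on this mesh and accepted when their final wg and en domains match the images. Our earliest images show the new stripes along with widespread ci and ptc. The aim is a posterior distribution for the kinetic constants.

The usual first choice is to seed the stripes on an otherwise empty mesh. That lets WG induce stray en before the repressor CN accumulates, so workable candidates get rejected. We will therefore solve the single-cell steady state of ci, CI, CN, ptc and PTC for each candidate, by root finding with EN and HH at zero. Every cell outside the en domain, including wg cells, will start at those values. Acceptance may rise severalfold, but this is uncertain for our geometry, so we will also run the same candidates from the empty background.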